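A signal that can outlive or leave its source will sometimes be found where the source is absent.

Graft a citrus shoot onto roots infected with the greening bacterium, and its stem may test positive for bacterial DNA although it transmits no infection. Probably bacteria keep arriving from below, and the test also counts dead ones. A resistant shoot looks susceptible.

Or put antibody-secreting cells into tiny open cups that capture each occupant's output. While you load them, antibody drifts through the shared liquid and sticks to other cups, so silent cells look productive. In both cases the molecule is really there, but we infer too much from it.

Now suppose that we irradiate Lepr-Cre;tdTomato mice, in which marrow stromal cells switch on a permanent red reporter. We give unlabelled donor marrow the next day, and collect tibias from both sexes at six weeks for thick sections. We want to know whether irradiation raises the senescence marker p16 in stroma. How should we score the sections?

Like DNA in a dead bacterium, the red protein can testify to a state that has ended. Stroma can become fat and stay red, and irradiation increases marrow fat. As with the cups, we could credit one cell type with another's signal, and overestimate stromal senescence. Stray antibody can be intercepted, but inheritance can't, so we need evidence of present identity.

After repeated marrow ablation, p16 in this lineage lies mainly in adipocytes. After irradiation that is only a suspicion, and qPCR on sorted cells won't settle it, since few adipocytes survive sorting. So stain for perilipin and LepR alongside p16, and assign nuclei in z-stacks. Count adipocytes apart from perilipin-negative, LepR-positive stroma, keeping the sexes separate. Then ask whether the positive fraction of stroma itself exceeds that in unirradiated controls.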